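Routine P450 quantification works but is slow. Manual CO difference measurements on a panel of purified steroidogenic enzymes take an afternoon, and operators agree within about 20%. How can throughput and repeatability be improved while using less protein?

Move the assay to a plate reader and gas all the samples together. Half-area plates need about 100 µL at 1 to 2 µM, and a panel in triplicate should take under an hour.

Dilute into 100 mM potassium phosphate, pH 7.4, with 20% glycerol and the usual detergent. Expose the plate to CO in a closed chamber in a fume hood for about five minutes, and read a baseline. Add dithionite to about 5 mM by multichannel pipette, seal with optical film, and read 420, 450 and 490 nm until the signal plateaus. Use a freshly made dithionite solution, since adding grains by eye and reading at different times probably explain much of the operator spread. Substrate often helps slowly reducing or unstable enzymes, but CYP11B1 and CYP11B2 reduce only partly even with it, so they can plateau low. For CYP11B1, use 5 mM Cymal-5 instead of substrate and confirm full conversion in an absolute spectrum. This needs testing for CYP11B2. Alternatively, read either enzyme unreduced, fully shifted to high spin with substrate, using 96 mM⁻¹ cm⁻¹ at 393 nm.

Calibrate the plate against cuvette measurements to correct for path length, calculate from the change in A450 minus A490 in a shared spreadsheet, and include a frozen reference aliquot on every plate. Agreement within 10% is a realistic target. Reverse pipetting helps avoid detergent bubbles.

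Without a plate reader, use a single 100 µL microcuvette with the same standardized reagents and endpoint. For repeat checks of characterized stocks, the oxidized Soret peak is quicker and the sample is recoverable, but calibrate it for each enzyme and buffer, and keep CO measurements for detecting P420.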